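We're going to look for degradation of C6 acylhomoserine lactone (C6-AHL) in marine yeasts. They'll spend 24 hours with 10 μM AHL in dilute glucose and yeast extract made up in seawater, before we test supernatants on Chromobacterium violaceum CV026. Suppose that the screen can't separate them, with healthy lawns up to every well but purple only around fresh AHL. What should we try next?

Yeast products killing the biosensor would be most people's guess, but healthy lawns would rule that out. When unrelated samples all lose a signal, look at what they share, because the liquid may be producing the loss for them.

Yours share a dilute seawater medium. Seawater-based R2A and casamino acids media can abolish this halo without cells, so that every bacterial isolate seems to degrade AHL. The cause is unexplained and your recipe differs, so I can only suspect that your yeasts would be false positives too.

To find out, incubate 10 μM C6-AHL for 24 hours in sterile medium and, separately, in phosphate-buffered saline (PBS). If only the PBS gives a strong halo, keep your medium for growth alone. Pellet 0.5 mL of each yeast, wash once, and resuspend in 0.5 mL of PBS with 10 μM AHL. Repeat the incubation, scoring against a clearly purple cell-free control treated the same way.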